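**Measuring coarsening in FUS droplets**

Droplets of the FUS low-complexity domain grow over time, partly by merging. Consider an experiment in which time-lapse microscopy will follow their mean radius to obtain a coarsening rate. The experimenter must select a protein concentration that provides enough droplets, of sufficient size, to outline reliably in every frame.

The customary approach is to add protein until the sample is convincingly cloudy. Its weakness is the assumption that more protein always yields larger droplets and more scattering. At least one low-complexity domain breaks that rule. His-tagged TDP-43 fragment, dissolved from powder in 10 mM phosphate at nominal pH 6.0, forms fusing droplets a few micrometers wide at 40 μM but nonfusing, submicrometer ones at 100 μM. It is less turbid at 200 μM than at 100 μM.

Whether FUS does anything similar is an open question. A short check is worthwhile, because a rate measured where growth has stalled would not represent freely fusing droplets.

1. Fix the buffer, temperature, chamber surface and preparation method, and define time zero as the moment of mixing.
2. Use the microscope to locate the lowest concentration that produces droplets. Find this for FUS itself, without borrowing the TDP-43 values.
3. Prepare fresh samples at that concentration and at two, four and eight times it, as material allows.
4. Measure the final pH of each with a microelectrode, and remake any that differ.
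5. Image all samples at the same age. Record droplet diameters and whether touching pairs merge and round up. These observations should govern the choice, with turbidity serving only as supporting information.
6. If a sample is clear or holds only tiny droplets, inspect a more dilute one before going higher. Larger, fusing droplets in the weaker sample are a reason to work lower. If droplets are scarce throughout, reconsider the buffer as well.

If size and fusion simply improve across the series, there is no reason to avoid its upper end. Record the full time course at the concentration that gives well-resolved, readily fusing droplets, and report that concentration and the final pH alongside the rate.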